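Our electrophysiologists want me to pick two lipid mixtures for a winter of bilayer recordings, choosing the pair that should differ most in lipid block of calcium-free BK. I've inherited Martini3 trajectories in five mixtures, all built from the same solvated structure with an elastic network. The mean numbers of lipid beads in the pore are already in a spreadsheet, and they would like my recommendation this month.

I can't rank these yet. This pore usually dewets atomistically, yet can stay wet in Martini3, and drying may raise occupancy while erasing differences between mixtures. I'll count cavity water, then run every mixture wet and dry with matching weak backbone restraints. For dry runs, I'll delete cavity water and exclude it with a water-only repulsive sphere of about 1.1 nm radius. I'll rank each condition separately, counting tails apart from headgroups. Support for this is limited, but if a pair differs only when wet, I won't predict different closed-state block.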